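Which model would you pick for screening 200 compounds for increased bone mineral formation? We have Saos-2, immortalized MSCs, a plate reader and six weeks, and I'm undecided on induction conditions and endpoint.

I'd screen in Saos-2 and confirm in the MSCs. Saos-2 mineralise in 7 to 10 days, whereas MSCs usually need about three weeks. MSCs are the better primary screen only if you're after lineage commitment.

1. In weeks 1 and 2, pilot 96-well plates at 10,000 to 15,000 cells per well. At confluence, induce in alpha-MEM with 10% FBS, 50 µg/mL ascorbate 2-phosphate and 2, 3 or 5 mM beta-glycerophosphate. Choose conditions giving about a third of maximal signal, leaving room for increases.
2. In weeks 3 and 4, screen at 10 µM in 0.1% DMSO on triplicate plates, about 12 in total using inner wells. Redose every two to three days. Include vehicle, uninduced and 10 mM glycerophosphate wells, plus BMP-2 if it worked in the pilot.
3. Read resazurin viability, then fix, stain with alizarin red at pH 4.2, extract in 10% cetylpyridinium chloride and read at 562 nm. Wash gently, because the layers peel.
4. In weeks 5 and 6, run dose responses on hits with a calcium assay and cell-free controls. Discard toxic hits, since dying cells calcify.

Alkaline phosphatase is a poor endpoint here because Saos-2 already express so much. Expand the MSCs early and start them, with 10 to 100 nM dexamethasone, as soon as you have hits, though that confirmation will probably finish around week 7.

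For the MSCs, consider 3 mM sodium phosphate at pH 7.4 instead of glycerophosphate, so phosphate supply doesn't vary with alkaline phosphatase. Assay both calcium and phosphate in acid extracts, since a molar ratio well below bone's 1.63 suggests nonspecific precipitation. Neither is dependable in every line, so pilot both early.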